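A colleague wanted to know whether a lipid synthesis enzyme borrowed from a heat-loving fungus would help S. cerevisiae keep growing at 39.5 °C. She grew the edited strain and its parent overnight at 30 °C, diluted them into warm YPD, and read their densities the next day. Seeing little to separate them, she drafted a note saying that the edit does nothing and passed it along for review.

The conclusion is premature, because improved heat tolerance can be invisible for the first day or two after cells leave 30 °C. She should carry five independent lineages of each strain through about seven passages at 39.5 °C, recording OD600 every 24 hours and restarting at 0.1 in fresh YPD. For a 20 mL culture, the transfer volume in mL is 2 divided by the measured OD600. Early ties are no reason to stop. Once neither strain's densities are drifting, she should compare the lineages' means over the last three passages with a two-sided Welch's t-test.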